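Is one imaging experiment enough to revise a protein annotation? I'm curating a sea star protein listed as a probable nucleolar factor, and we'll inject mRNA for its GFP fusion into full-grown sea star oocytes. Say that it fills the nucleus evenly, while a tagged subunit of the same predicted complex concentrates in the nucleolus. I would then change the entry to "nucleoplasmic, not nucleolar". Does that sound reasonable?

That would be too little to justify the change. Tagged nucleolar residents can give exactly this pattern in full-grown Xenopus oocytes, even when their partners accumulate, so it is worth checking before you trust a sea star negative. Put the same mRNA batch into fertilized eggs with a fibrillarin marker, and image once the embryos have clear nucleoli. Enrichment there supports the existing entry. If both stages are negative, blot for intact fusion and try repositioning the tag. Meanwhile, keep the annotation and record only "no enrichment detected in oocytes".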